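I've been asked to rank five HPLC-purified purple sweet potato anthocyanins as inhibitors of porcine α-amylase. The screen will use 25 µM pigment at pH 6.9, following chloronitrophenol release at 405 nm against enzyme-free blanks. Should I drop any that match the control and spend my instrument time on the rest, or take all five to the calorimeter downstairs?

I'd be judging product by its colour, with a plant isolate in the same light path. If a sample changes the signal that each product molecule gives, the apparent rate changes too, and a blank without product can't reveal it.

My blanks remove the purple pigment's own absorbance, but say nothing about its effect on chloronitrophenol's. If that signal is boosted, I could discard a real inhibitor.

Black carrot preparations can inflate apparent release enough to hide 10–25% inhibition, even after HPLC, possibly because co-purified compounds enhance the product's absorbance. Results are mixed between labs, and for sweet potato this is only a suspicion, but I should check any null without light before ranking.

So all five go downstairs. I'll equilibrate 1 mM substrate at 37 °C, with or without 100 µM pigment, inject enzyme once to 5 nM, and record until the power returns to baseline. An inhibitor should lower the initial power and prolong the reaction, leaving total heat similar. Then I'll repeat at 25 µM. If only calorimetry shows inhibition there, I'll rank by calorimetry.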